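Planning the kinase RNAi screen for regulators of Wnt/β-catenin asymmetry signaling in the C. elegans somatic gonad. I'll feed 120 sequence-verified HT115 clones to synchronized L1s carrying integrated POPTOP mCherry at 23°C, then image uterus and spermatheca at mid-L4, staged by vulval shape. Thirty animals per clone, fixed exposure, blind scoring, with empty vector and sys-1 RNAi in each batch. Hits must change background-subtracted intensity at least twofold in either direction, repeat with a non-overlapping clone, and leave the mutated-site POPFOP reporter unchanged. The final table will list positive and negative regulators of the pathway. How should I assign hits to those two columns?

My first instinct is to call dimmer knockdowns positive regulators and brighter ones negative, but I need to ask what else moves that signal. Kinase RNAi can slow growth, giving stable mCherry longer to accumulate. Vulval staging removes much of that difference, and I doubt the remainder often reaches twofold. Knockdown could also alter transgene expression generally or hit a related kinase, but POPFOP and the second clone give me reasonable cover there.

The harder issue is that this pathway builds the tissue I'm imaging. It distinguishes sister cells from the first division of Z1 and Z4 onward, so disturbing it changes which cells exist at mid-L4. Reduced signaling favors proximal fates at that first division and can produce extra uterine cells at the expense of distal lineages. Feeding from L1 may act too late for that division, but the later ones remain exposed. A knockdown that weakens signaling could therefore brighten my region by enriching it for cells that express POPTOP later, while excess signaling could dim it by eliminating them. A cell-cycle kinase could shift the mixture without touching Wnt at all.

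Would my filters catch that? A real fate change would repeat with the second clone, and POPFOP could stay faint whichever cells were present. The vulva can look properly staged above an abnormal gonad. Even if sys-1 RNAi dims the region as expected, it calibrates only one timing and strength of knockdown. I can't say how often the sign would reverse, but I'm fairly sure the risk is too large for a table asserting direction.

I'll run the screen unchanged and record hits as increased or decreased POPTOP. For confirmed hits only, I'll image identified gonadal sisters soon after a division that sys-1 RNAi demonstrably affects, using tagged POP-1 and SYS-1. If both resemble the normally unsignaled sister, the kinase goes in the positive column, and if both resemble the signaled sister, the negative. Anything else stays unassigned.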